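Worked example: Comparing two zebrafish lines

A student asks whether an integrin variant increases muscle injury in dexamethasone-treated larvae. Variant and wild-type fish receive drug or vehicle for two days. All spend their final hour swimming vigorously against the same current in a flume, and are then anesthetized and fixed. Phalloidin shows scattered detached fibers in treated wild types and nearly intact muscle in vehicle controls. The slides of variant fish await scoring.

The hour in the flume means that these muscles were working hard just before fixation. Steroid-weakened fibers can look normal when larvae are collected from still dishes, probably for lack of strain, and such larvae need about an hour awake at 39 °C to reveal their fragility. Here the current has supplied the load, and treated wild types already show mild damage, so heating is unnecessary. The student should code all the slides, count detached fibers per larva, and compare the genotypes as usual, reporting the result as detachment after forced swimming.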